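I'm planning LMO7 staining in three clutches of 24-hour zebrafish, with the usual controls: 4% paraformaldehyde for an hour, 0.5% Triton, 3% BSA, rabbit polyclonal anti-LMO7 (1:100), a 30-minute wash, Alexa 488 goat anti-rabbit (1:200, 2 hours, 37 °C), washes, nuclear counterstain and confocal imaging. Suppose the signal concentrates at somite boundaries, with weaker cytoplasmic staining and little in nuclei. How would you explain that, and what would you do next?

At 24 hours, the somite boundaries are becoming myotendinous junctions, where the ends of young muscle fibres anchor their actin to the matrix between segments. LMO7 has calponin homology, PDZ and LIM domains and associates with actin and adhesion sites, so enrichment there makes sense. The weaker cytoplasmic signal could be a soluble or cytoskeleton-associated pool. LMO7 can also shuttle into nuclei, but little nuclear staining simply suggests that not much is there at this stage.

Could the secondary just be sticking to the boundary matrix? If it were, embryos given secondary alone would show the same chevrons, and your usual controls include that comparison. As long as they are dark at the same laser power and gain, the secondary can't account for the pattern, and I wouldn't change the protocol over it. The fixation, Triton and blocking are all reasonable for embryos this young.

The more interesting question is which part of the boundary holds the protein. Phalloidin would mark the fibres, and a mouse antibody against vinculin or paxillin would mark their attachments. I'd expect LMO7 to overlap the adhesion marker at the fibre tips. Line profiles across boundaries in single confocal sections would show that, and I'd measure boundary-to-cytoplasm ratios at matched trunk positions, summarising by embryo and comparing the three clutches. Staining at about 18 and 48 hours would show whether it arrives as the attachments form or as they mature.

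My reading would be that LMO7 is concentrated at developing muscle attachment sites, consistent with a role in linking actin to adhesions. I'd do the co-staining next, then knock down or mutate the zebrafish lmo7 genes and look for loss of the signal, irregular boundaries and detached or misaligned fibres, with a rescue to tie any defect to LMO7.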